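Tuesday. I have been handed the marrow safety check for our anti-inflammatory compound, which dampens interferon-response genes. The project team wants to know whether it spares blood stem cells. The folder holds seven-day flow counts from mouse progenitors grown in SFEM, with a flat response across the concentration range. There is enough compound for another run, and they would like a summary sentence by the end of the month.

Writing "spares stem cells" today could clear a compound that blocks something they need. SFEM contains albumin and promotes differentiation and inflammatory cytokines, which might stand in for basal interferon signaling. Extending the dose range could leave me equally blind. I'll spend the remaining compound on matched cultures in SFEM and low-inflammation polyvinyl alcohol medium, each with its own vehicle, and compare treated-to-vehicle stem cell numbers mouse by mouse. If losses appear only without albumin, I'll flag them and measure free drug, since binding could also explain that. My sentence will name the medium.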